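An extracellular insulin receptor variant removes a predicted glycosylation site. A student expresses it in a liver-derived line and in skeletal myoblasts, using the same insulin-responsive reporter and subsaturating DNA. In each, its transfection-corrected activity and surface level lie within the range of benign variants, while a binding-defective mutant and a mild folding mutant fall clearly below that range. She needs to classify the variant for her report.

Question 1. Most people would compare it with the benign controls and call it functionally normal. Is that right?

Answer. Yes, it passes in both hosts.

Question 2. When could that reading mislead?

Answer. It could mislead if it came solely from protein-production cells such as HEK293 EBNA, which can sometimes hide defects, perhaps by folding marginal receptors better.

Question 3. Does she need another host?

Answer. No. Her liver and muscle cells are disease-relevant, non-production hosts, and both detect the mild folding defect. She should report normal function in these assays.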